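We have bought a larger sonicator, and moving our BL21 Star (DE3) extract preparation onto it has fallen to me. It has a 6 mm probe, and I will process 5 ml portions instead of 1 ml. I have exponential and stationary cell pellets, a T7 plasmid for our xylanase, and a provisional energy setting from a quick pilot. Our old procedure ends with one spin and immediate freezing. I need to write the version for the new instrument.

It is tempting to tune the energy and leave the ending alone. But omitting run-off, a warm hold after clarification, is a choice that depends on dose. With a 3 mm probe and 1 ml portions, this strain does well without it near 540 J/ml, whereas near 1,070 J/ml it helps restore lost activity. I cannot assume those numbers transfer, so I could overshoot without knowing.

I will sonicate both harvests at half, one, and two times my provisional joules per milliliter. Each lysate gets 3 mM DTT and a 10-minute spin at 12,000 × g and 4°C. Half is then frozen, while half spends an hour at 37°C and is respun before freezing.

That makes twelve extracts, which I will assay for soluble xylanase in triplicate after 20 hours at 30°C. I will divide incubated by unincubated yield for each pair and test the energy-by-incubation interaction with ANOVA.

I expect ratios above one where energy is excessive, although their size is hard to predict. I will confirm the highest-yielding combination with fresh cells and specify energy and finishing treatment together.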